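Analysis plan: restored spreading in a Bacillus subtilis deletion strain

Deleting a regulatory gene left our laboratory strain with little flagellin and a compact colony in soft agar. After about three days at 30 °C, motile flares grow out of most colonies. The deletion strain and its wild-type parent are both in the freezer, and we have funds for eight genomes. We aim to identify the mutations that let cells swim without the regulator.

The essential comparison is with wild type that has undergone the same selection. A moving edge favors any faster spreader, so a gene could be mutated in every flare while having no connection to the deletion. True suppressors may be scattered over several genes and lose a simple count of hits.

1. We will inoculate independent mutant and wild-type colonies in parallel, with the same medium, temperature, lighting and duration. All edges will be picked and purified identically, including wild-type edges that look ordinary.

2. We will sequence both unselected parents, four independent flares and two independent wild-type edge isolates. Frozen wild type cannot replace the edge isolates, because it has not faced the selection.

3. We will call variants, including large deletions, and remove those present in each isolate's own parent.

4. We will compare the backgrounds by gene, since substitutions may differ. Genes hit in both will be classed as probable assay adaptations, even if every flare carries a hit.

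5. We will group the remaining changes by operon and pathway before calling any a passenger. Priority will go to pathways hit in independent flares in ways that should offset the deletion, such as loss of activators of an overactive response.

6. If a recurrent gene stays ambiguous, we will sequence that gene in more wild-type edge isolates. When a fraction f of selected wild-type lineages carries a hit, n controls miss it with probability (1 − f)^n. For f = 0.5, two controls fail one time in four.

7. We will test whether the flares have regained flagellin. We will then rebuild the candidate and any shared adaptation, separately and together, in the unselected mutant, and place the adaptation in wild type. Spreading will be scored early, before new flares arise.

Evidence for this approach is limited, and shared mutations may still contribute to rescue. We will report genes only as candidates until reconstruction is complete.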